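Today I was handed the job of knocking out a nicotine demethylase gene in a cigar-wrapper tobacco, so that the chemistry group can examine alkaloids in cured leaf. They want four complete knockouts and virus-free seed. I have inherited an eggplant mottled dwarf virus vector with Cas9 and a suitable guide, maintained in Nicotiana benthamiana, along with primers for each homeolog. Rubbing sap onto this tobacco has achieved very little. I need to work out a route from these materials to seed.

I need a graft, and its orientation matters most. My instinct is to put tobacco on top, where a growing shoot should import virus. But tobacco as the rootstock should give around three times the editing, probably because infection is more extensive. That rests on little evidence, so I will sequence before committing to culture.

Under insect-proof containment, I will match stems of healthy plants six to eight weeks old. I will decapitate the tobacco, keep several leaves with their buds, split the stem about 1 cm, insert a wedge-cut N. benthamiana shoot, and wrap the union. Healing takes seven days at 27°C and 80% humidity in continuous light, followed by growth at 25°C with 16-hour days.

Only after healing will I rub fresh infected sap onto two scion leaves and rinse them. Symptoms should reach the scion in about two weeks and the tobacco two weeks later. I must keep the side shoots, because I will collect their young symptomatic leaves about a week after systemic infection.

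For each homeolog I will calculate indel reads divided by total reads. Sterilized discs from the best leaves will go onto Murashige and Skoog medium with 1 mg/L benzylaminopurine, without selection, for four to six weeks. Rooting takes about three more weeks without hormone.

How many shoots do I need? Infected cells seem to regenerate poorly, so I expect the edited fraction to be about half the leaf value, and complete knockouts to be fewer still. Assuming one knockout in seven, four require 28 regenerants on average, so I will raise about 50.

Finally, I will genotype every target copy and test separately for virus by RT-PCR. Perhaps only a tenth will be both edited and virus-free, but infected knockouts are worth keeping because their seedlings should be clean. After selfing, I will confirm virus loss and inheritance, since chimeric edits may not transmit.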